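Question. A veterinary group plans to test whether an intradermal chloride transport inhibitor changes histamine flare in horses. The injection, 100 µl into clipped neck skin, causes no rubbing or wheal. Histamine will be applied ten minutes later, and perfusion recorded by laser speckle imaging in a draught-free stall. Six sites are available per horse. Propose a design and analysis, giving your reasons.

Model answer. All that is known of the pretreatment's own action comes from indirect signs. A sign that appears only when a further condition is met will understate how often something happens. For example, the copper pump ATP7A stains clearly in fibroblasts only when concentrated in one compartment, so dispersed protein can be wrongly declared missing.

A horse must feel something to rub, and plasma must leak to form a wheal. Perfusion can rise without either. Any such rise would be attributed to histamine, exaggerating an enhancement or concealing an inhibition.

Flare without itch or wheal can occur in human forearm, where laser Doppler imaging shows about 3 cm² after 100 µl saline and roughly twice that with 1 mg furosemide. Laboratories do not all agree, and another species, drug and instrument require their own check.

I would therefore assign four sites to inhibitor and saline, each with and without histamine. The remaining two would receive a lower inhibitor dose alone and pH-matched vehicle alone. I would image all six at baseline and each minute through the challenge, then subtract, within each horse, the inhibitor's unchallenged excess from its challenged excess, without assuming perfect additivity.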